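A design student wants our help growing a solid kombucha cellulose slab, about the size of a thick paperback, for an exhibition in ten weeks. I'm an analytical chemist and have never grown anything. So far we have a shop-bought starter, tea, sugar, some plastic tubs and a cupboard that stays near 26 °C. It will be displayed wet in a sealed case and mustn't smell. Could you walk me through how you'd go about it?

I'd grow it in three book-sized tubs, giving you spares, and aim for 20 to 30 mm.

- Brew 6 g tea and 80 g sugar per litre, cool, and add 10 to 20% unpasteurised starter. Adjust below pH 4.2 with vinegar.
- Fill 10 cm deep, leaving 5 cm headroom. Fix stainless mesh with 1 mm openings at the surface as an anchor, since feeding can sink floating mats and create loose sheets.
- Cover with tightly woven cloth and leave in your cupboard for seven weeks. Discard anything fuzzy.
- Check the mat has grown into the mesh, as kombucha may grip less reliably than pure cultures, then add 1 mm of sweet tea on top daily.
- Peel it off. Remove cells and odour with several daily changes of 0.1 M sodium hydroxide, then rinse for a week until neutral.
- Display it in 0.1% potassium sorbate plus 0.1% sodium benzoate at pH 4.

If it's under 10 mm at week five, plan to stack the mats and press them together.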